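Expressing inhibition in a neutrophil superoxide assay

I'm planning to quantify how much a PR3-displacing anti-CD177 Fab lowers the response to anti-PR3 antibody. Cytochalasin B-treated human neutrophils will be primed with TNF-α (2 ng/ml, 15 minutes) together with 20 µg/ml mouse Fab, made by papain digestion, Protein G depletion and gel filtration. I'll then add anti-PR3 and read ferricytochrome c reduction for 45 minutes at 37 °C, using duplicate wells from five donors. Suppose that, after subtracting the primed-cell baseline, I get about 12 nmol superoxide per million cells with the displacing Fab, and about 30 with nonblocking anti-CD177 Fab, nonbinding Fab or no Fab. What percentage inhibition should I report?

Let's put the arithmetic on the board first. With the primed-cell baseline already removed, the response falls from 30 to 12 nmol per million cells, so we have lost 18 out of 30. Before calling that inhibition, we should check that the denominator is fair.

Could the Fabs themselves activate the cells? Cross-linking CD177 can stimulate neutrophils, and cytochalasin B would amplify the response. However, cross-linking needs a multivalent reagent, and we have depleted intact IgG and Fc on Protein G and removed aggregates by gel filtration. We also see that the nonblocking Fab, which binds the same receptor, gives the same 30 as nonbinding Fab or no Fab. Appreciable activation should have separated those controls. Any activation peculiar to the displacing Fab would most simply add to the 12, making us understate inhibition, and it would take about 3 nmol to shift the answer by ten percentage points. Nothing here suggests that much.

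Next, we might ask whether mixed CD177 expression calls for a correction. Donors differ in their proportion of CD177-positive neutrophils, and negative cells can still display some PR3 and respond. That could make inhibition vary noticeably between donors, but each donor's treated and control wells contain the same mixture. The ratio therefore remains valid for the whole population, and we shouldn't rescale it to the positive fraction or expect it to reach 100%.

So we report about 60% inhibition of anti-PR3-induced superoxide production, from 100 × (1 − 12/30), at 20 µg/ml Fab over 45 minutes. We calculate it for each donor against that donor's nonblocking Fab control, then give the mean and spread of the five values alongside the absolute amounts, noting that all three controls agreed.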